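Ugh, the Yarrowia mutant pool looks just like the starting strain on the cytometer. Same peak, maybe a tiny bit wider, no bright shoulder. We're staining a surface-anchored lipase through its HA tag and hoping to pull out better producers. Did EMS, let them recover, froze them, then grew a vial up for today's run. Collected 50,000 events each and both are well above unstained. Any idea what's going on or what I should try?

That's what I'd expect from a good EMS pool. Most mutations are neutral or harmful, and improved producers are too rare to make a shoulder. At 1 in 10,000, you'd have seen only five, probably buried in the normal spread. I'd go ahead and sort.

- Stain around 10 million cells, grown under conditions that favor the yeast form. Gate on live singlets and take the brightest 1% relative to forward scatter, so you don't just enrich large cells or hyphae.
- Regrow and repeat for three or four rounds, tightening to 0.1 to 0.5% and freezing each round. Sort the parent alongside as a control.
- Once the pool shifts, pick 50 to 100 clones and measure lipase activity per OD. Retest the best with an unanchored enzyme if secretion is your goal.

Before sorting, titrate the antibody on the parent, since too little can flatten real differences. Also check your EMS survival if you recorded it, with roughly 10 to 50% being a reasonable target.

If nothing moves after three rounds, compare the frequency of drug-resistant colonies in the original pool and parent. No increase suggests weak mutagenesis, so repeat it with a kill curve. A clear increase points toward the assay, perhaps saturated display, in which case try an earlier harvest or screen secreted activity on tributyrin plates. If a time course instead shows the parent's signal only starting to rise when you harvest, try sorting later, since some gains may not show until secretion is heavy.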